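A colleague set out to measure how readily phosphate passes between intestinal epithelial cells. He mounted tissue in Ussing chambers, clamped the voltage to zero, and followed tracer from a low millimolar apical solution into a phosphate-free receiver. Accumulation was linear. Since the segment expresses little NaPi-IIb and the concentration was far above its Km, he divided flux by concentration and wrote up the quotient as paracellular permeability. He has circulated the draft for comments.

A saturated carrier keeps moving phosphate at its maximum rate, and at low millimolar concentrations diffusion may be slower still. This can hold even where the carrier is scarce. Active transport also persists under a clamp and produces linear accumulation, so the draft currently supports only an apparent total permeability.

The essential revision is a mirror experiment. He should give matched tissue the same concentration, C, and tracer on the basolateral side, leaving the apical side without phosphate. If movement is passive, that flux, Jba, will match his absorptive flux, Jab. If it falls short, Jab − Jba estimates the active component and Jba/C estimates passive permeability, P. His present figure would then be inflated by Jab/Jba, which is over twofold when active transport predominates.

Next, he should examine the routes separately, beginning around 0.1 mM for active transport and 70 mM for passive transport, in Ringer at pH 6 to limit calcium phosphate precipitation. He can refine these choices using Jab = Vmax·C/(Km + C) + P·C, with his active component standing in for Vmax. Far above Km, the contributions balance at Vmax/P, and diffusion reaches 90% at about nine times that value. A confidence interval on Jab/Jba should confirm symmetry at the concentration he selects.

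Dilution potentials would provide corroboration. He should perfuse each side in turn with low-NaCl and then high-phosphate solution, correct for liquid junction potentials, and combine Goldman–Hodgkin–Katz permeability ratios with tissue resistance to get absolute values. Greater flux in mouse ileum than jejunum at 0.1 mM serves as the active transport control.

Finally, the discussion needs limits. Directional evidence is sparse, so each species, segment and pH needs its own check. Secretion and edge damage can elevate reverse flux, and implicating NaPi-IIb takes inhibition or knockout. Because 70 mM exceeds the usual luminal 6–35 mM and may impose osmotic and electrical gradients, it cannot establish the passive share in vivo.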